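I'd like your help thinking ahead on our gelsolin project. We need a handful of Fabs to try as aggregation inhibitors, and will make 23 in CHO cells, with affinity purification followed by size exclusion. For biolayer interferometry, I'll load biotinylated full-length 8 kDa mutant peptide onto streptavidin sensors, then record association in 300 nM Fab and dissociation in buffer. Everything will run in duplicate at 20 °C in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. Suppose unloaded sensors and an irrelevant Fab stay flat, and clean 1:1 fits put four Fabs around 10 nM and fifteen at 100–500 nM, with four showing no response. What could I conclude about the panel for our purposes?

I start with what differs between these Fabs besides affinity. Sensors, buffer and temperature are shared, but the active fraction of each preparation is not, so an error in the nominal 300 nM would not cancel. It would carry straight into the association rate and KD. Still, erasing the gap between the groups would take a tenfold to fiftyfold error, and I would expect roughly twofold at worst after these purifications. Size exclusion also removes most aggregates that could add avidity, and the dissociation rates give me a comparison independent of concentration.

Is one concentration enough? At 300 nM, a 10 nM binder reaches about 97% occupancy at equilibrium, while the weaker group reaches roughly 40–75%. Both should give usable curves, and association plus dissociation supplies both rate constants. With clean fits and flat controls, I trust the two tiers, though not the fine order within them.

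The other difference is between tethered, biotinylated peptide and the free peptide that aggregates. Tethering or some self-association could hide one epitope while sparing another, so that error need not cancel either. Nineteen binders with simple kinetics suggest that the peptide is broadly accessible. Masking could explain a nonresponder, but is unlikely to create four specific, tight binders.

I would conclude that 19 of the 23 Fabs bind the immobilized mutant peptide, with four clear leads at an apparent KD near 10 nM and four showing no detectable binding in this format. That is enough to choose a handful for testing. I would take the four leads into aggregation assays, at concentrations comparable to the peptide's, adding one or two weaker binders if they recognize different regions. Those assays will decide which inhibit, since that depends on where a Fab binds as well as how tightly.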